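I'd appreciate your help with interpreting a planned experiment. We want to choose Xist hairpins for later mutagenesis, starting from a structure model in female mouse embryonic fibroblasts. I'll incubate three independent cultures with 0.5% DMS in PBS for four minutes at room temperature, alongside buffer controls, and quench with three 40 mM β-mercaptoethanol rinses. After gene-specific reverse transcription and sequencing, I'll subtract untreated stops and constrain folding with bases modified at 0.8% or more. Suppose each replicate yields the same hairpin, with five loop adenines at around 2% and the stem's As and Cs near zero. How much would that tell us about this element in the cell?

The natural reading is that this hairpin forms in cells, with an exposed loop and a paired stem. Low reactivity alone could instead mean that DMS never reached the region or that protein covers it. However, five adenines at 2.5 times your threshold show that the reagent got there, and a protein would have to shield both complementary arms while sparing the loop, which is a less economical explanation than pairing. The exact partners are still inferred by the model, and your disrupting and compensatory mutations will test them. With three cultures agreeing, you would have good evidence that the hairpin is the predominant local fold, and a sound candidate for mutagenesis.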